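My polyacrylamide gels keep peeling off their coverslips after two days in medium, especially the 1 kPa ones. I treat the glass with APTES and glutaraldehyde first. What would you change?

My first change would be fresh APTES on more thoroughly cleaned glass. APTES degrades with moisture, and soft gels swell considerably, so they expose weak bonding that stiffer gels survive. I would work through these in order.

- Improve the glass treatment. Wash with detergent and ethanol, then plasma clean or treat with 0.1 M NaOH, rinse and dry. Water should spread into a film. Apply 2% APTES in ethanol for 10 minutes, rinse thoroughly, then use 0.5% glutaraldehyde in PBS for 30 minutes. Wash, dry and cast the same day. An orange-brown deposit means that excess APTES was left behind.

- Make sure polymerisation finishes. Dilute mixes are especially sensitive to oxygen, which leaves weak edges. Degas for 15 minutes, add fresh 10% APS at 1:100 and TEMED at 1:1000, cover immediately and allow 30 to 60 minutes in a humid box.

- Cast thinner gels. Aim for about 100 µm, or 25 µL under an 18 mm round coverslip, since thicker gels pull harder on the bond as they swell. Avoid going much below 50 µm, where cells may start to feel the glass.

- Protect the edges. Make the top coverslip hydrophobic and slide it off under PBS, because prying starts small tears that spread later. Keep the gels wet afterwards.

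To find the cause quickly, cast 1 kPa gels on your current and freshly prepared glass, at your usual volume and half of it, and leave them in medium at 37 °C for three days without cells. An intact gel lifting from clean glass points to bonding, while ragged, sticky remnants suggest poor polymerisation. If only the thicker gels lift, swelling is the main problem.

If peeling continues, switch to 3-(trimethoxysilyl)propyl methacrylate, which copolymerises directly with the gel. Treat clean glass for five minutes with 0.5% in ethanol containing about 3% water and 0.3% acetic acid, then rinse with ethanol and dry. No glutaraldehyde is needed.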